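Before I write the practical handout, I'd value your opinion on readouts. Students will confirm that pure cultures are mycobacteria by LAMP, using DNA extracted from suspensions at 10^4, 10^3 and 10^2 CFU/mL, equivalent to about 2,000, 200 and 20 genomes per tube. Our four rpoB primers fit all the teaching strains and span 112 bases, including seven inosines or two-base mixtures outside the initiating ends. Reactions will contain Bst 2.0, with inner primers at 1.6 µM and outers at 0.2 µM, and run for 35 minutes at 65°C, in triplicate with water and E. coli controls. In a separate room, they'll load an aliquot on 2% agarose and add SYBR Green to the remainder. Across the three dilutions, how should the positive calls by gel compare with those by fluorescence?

Let's start with what we are detecting. Both readouts see the same DNA, and a LAMP reaction that takes off makes micrograms of it. For the gel alone to be positive, we would have to stop a tube during its fairly brief rise.

Could the degenerate positions hold us there? Inosines weaken pairing somewhat, and mixtures dilute the perfect match. But we have seven positions across the set, intact initiating ends and an enormous primer excess, so a modest delay is likelier than failure. With no loop primers and only 35 minutes, we might lose a 20-genome replicate, but it would usually be negative by both methods.

We might also wonder about primer background. Because we add SYBR Green afterwards, we can use plenty without inhibiting amplification, roughly 1 µL of 1,000× per tube. Positives then turn bright green, while negatives stay orange and fluoresce much less.

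So we should expect matching calls across all three dilutions, with ladders accompanying green fluorescence and both controls negative. Any dropouts should cluster at 20 genomes and generally affect both readouts together. The handout should have students score against the water tube.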